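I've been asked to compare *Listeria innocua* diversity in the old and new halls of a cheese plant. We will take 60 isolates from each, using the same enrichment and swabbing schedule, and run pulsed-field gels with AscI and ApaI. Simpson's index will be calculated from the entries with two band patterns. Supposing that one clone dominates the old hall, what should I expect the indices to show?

Unequal effort is the obvious worry, but both halls get the same sampling and the same number of isolates.

I'm less comfortable that an isolate must pass two tests to be counted. When some real cases consistently lack a required property, the losses pile up in that group, and the remainder misrepresents the whole. In metabolite mass spectrometry, an intensity filter can remove the weak companion ions needed to assign a mass, leaving a well-detected compound unassigned.

My companion signal is the ApaI pattern. If the dominant clone has one, the old hall should score low. If it doesn't, its isolates vanish together, and the assorted leftovers could make that hall look as diverse as the new one. I can't tell beforehand which I'll get.

Whole *L. innocua* clones, abundant ones included, can be untypeable with ApaI despite clear AscI patterns, so I'll count every acceptable AscI pattern. Each ApaI failure gets one repeat from a fresh plug, alongside a control known to cut. If it fails again while the control works and the plug digests with AscI, its pulsotype becomes the AscI pattern plus "ApaI non-typeable". I'll calculate both indices with those isolates included.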